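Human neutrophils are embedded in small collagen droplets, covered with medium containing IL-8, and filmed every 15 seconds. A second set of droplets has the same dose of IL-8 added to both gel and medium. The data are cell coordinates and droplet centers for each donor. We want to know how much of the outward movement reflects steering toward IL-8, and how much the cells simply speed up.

Let r be a cell's distance from the center, so outward velocity is v = mean[r(t+Δt) − r(t)]/Δt. Write the test result as v(gradient) = b + c, where b is background drift and c is chemotaxis.

Cells sense only free IL-8. If collagen adsorbs some, equal additions leave less free inside than outside, producing an outward response d. Then v(uniform) = b + d, and subtraction returns c − d. When d is half of c, half the real response disappears.

Droplets without any IL-8 have no such term, so add them and calculate:

Chemotaxis = v(gradient) − v(no IL-8).

Confirm that v(no IL-8) is near zero, and take confidence intervals across donors. Also run droplets with IL-8 in the gel alone, which should give negative v, though not necessarily of equal size.

The uniform droplets supply the speed comparison. With s = mean(step length)/Δt, chemokinesis is s(uniform) − s(no IL-8).

Evidence for d is limited, and adsorption is an untested explanation, so measure and report your own v(uniform). If it shows no drift, subtracting it is reasonable.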